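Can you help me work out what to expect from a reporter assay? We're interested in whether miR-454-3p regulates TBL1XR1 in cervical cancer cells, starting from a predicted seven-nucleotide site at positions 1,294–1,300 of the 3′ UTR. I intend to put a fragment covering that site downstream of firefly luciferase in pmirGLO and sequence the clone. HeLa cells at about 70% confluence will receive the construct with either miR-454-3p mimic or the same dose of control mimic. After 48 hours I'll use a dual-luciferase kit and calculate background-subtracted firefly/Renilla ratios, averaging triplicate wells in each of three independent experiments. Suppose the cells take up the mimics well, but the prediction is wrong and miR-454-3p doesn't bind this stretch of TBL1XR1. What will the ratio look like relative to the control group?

You should expect about the same firefly/Renilla ratio in both groups. Repression in this assay depends on the mimic guiding Argonaute to the firefly transcript, reducing its stability or translation. If miR-454-3p doesn't bind your insert, good uptake won't produce that repression.

For the ratio to move anyway, the mimic would have to affect the two luciferases unequally by another route, such as a chance site in a vector-derived transcript or an indirect effect on one promoter. That is possible, and it is why a decrease would need confirming with a seed-mutant or empty reporter, but nothing in your design gives a particular reason to expect it. Both luciferases are on the same plasmid, so differences in transfection efficiency and cell number largely cancel, including any modest effect of miR-454-3p on HeLa growth over 48 hours. The dose-matched control mimic accounts for the general effects of loading cells with small RNA. Even if the miRNA regulates endogenous TBL1XR1 through a site elsewhere, your reporter won't register that binding, because it carries only the cloned fragment.

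So the straightforward expectation holds. With the control group set to 1, the miR-454-3p group should come out close to 1, with ordinary scatter of roughly 10–20% and no consistent decrease across your three experiments.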